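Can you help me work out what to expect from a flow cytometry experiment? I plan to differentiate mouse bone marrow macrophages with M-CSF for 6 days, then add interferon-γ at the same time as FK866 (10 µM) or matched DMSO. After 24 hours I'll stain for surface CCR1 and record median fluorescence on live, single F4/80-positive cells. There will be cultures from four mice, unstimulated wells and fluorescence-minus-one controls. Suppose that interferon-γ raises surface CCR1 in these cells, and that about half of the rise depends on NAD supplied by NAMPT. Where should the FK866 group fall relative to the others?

FK866 is best known from proliferating tumour cells, and it works only as fast as cells use up their existing NAD. Your macrophages divide less, so simultaneous addition could let some induction escape. However, activated macrophages turn over NAD within hours and rely heavily on salvage, and standard media supply nicotinamide, which needs NAMPT. Depletion would have to take most of the day to hide the effect, which is unlikely.

I also considered whether 10 µM, far above the nanomolar concentrations that inhibit NAMPT, could lower CCR1 through unrelated damage. That would require substantial injury among cells still passing your live gate. Macrophages generally tolerate a day of FK866, so this is unlikely to dominate. Rescue with nicotinamide mononucleotide would support specificity if you need that later.

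Expect the FK866 group to fall roughly midway between unstimulated cells and interferon-γ plus DMSO, with all three above the fluorescence-minus-one background. You are halving the rise above baseline, so if the unstimulated and stimulated medians were 1,000 and 3,000, FK866 would give about 2,000. Any lag in NAD depletion would put it slightly higher.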